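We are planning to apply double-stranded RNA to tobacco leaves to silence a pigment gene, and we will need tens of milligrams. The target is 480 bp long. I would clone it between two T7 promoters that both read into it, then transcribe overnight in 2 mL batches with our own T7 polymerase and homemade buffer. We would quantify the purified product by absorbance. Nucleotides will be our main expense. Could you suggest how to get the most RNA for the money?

The standard route is the one you describe, with inward-facing promoters around one target, and its weakness can be yield. In small, two-hour, one-tube HiScribe T7 reactions, outward-facing promoters with their own target copies give about three to seven times more duplex for 120–1,500 bp targets. That advantage is not established for homemade mixes, overnight incubations or 2 mL volumes. If it carries over, your design would give far less RNA for the same nucleotides, so compare the two before production.

1. Make your planned plasmid and an outward-facing one. The latter runs left to right as follows: three terminators (T7, rrnB T1, T7) stopping leftward transcription, the target, a leftward T7 promoter, a 225 bp spacer, a rightward T7 promoter, the target again, and three terminators stopping rightward transcription.
2. Keep both target copies in the same orientation. With one reversed, you would make two lots of one strand and no partner.
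3. Verify that cloning has preserved both copies. Linearize in the backbone, leaving the terminators joined to the insert.
4. Run a small pilot with equal molar amounts of the two templates. A reasonable starting concentration is 250 fmol per 20 µL, at 37°C. Use your own enzyme, buffer, overnight incubation and batch volume, since these are the conditions in question.
5. Remove the DNA with TURBO DNase, at 2 U per 20 µL for 20 minutes at 37°C. Trim single-stranded tails with RNase T1 and purify, treating both samples identically.
6. Calculate each yield as dsRNA (µg) = A260 × 46.52 × dilution factor × volume (mL).
7. Load equal fractions on a native gel and compare the full-length bands. Some targets give shorter duplexes in either layout, and absorbance counts those too.

If the outward-facing template clearly wins on both absorbance and full-length product, use it for the leaf work. Otherwise, produce your batches from the inward-facing one.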